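Flat calcium traces from a living kidney's collecting ducts invite the conclusion that the cells are silent. But dye injected beneath the organ's capsule hardly labels them, probably through poor access, even while nearby tubules glow. A control that succeeds by an easier path cannot guarantee delivery along a harder one.

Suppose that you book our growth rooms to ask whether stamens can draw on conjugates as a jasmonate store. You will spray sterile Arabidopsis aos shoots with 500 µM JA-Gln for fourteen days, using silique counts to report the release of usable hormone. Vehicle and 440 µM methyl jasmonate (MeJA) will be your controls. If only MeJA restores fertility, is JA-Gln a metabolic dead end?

This design also asks an applied substance to travel into tissue, where cells that receive nothing seem incapable of responding. The anthers within closed buds are your collecting ducts, and rescue by volatile MeJA is your glowing tubule, though here the control differs in chemistry rather than location. You might reject a usable store that never reached the stamens.

You therefore need a control that is itself a conjugate. Sprayed JA-Ile, which needs no conversion to be active, almost never rescues, probably because it is poorly delivered. JA-Gln's failure would thus settle nothing, even with metabolites detectable in whole flowers. We ask users to pilot 500 µM JA-Ile beside both controls, on at least six plants each, housing MeJA apart. Expect to need another route, such as the still untested application inside buds. Book the JA-Gln experiment once JA-Ile rescues reproducibly, and deliver both alike.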